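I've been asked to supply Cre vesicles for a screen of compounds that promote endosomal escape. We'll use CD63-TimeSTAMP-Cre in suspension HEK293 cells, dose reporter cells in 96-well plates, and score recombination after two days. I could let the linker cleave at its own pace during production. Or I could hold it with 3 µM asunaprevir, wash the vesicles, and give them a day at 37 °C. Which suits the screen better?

The second is tidier on paper, but it postpones an essential step until the material has left the cell. Postponing only works if the opportunity is still there later. If it isn't, the step has been cancelled, and everything downstream fails for a reason the final readout can't reveal.

My essential step is cutting Cre off CD63 so that it can travel to the nucleus. With tethered Cre, a compound might open endosomes perfectly well and still score as inactive. We'd be discarding real hits.

And for this linker the opportunity does pass, although the cause hasn't been established. Vesicles made with the inhibitor stay nearly all fusion after washing, even when kept warm for days. Those made without it contain free Cre, seemingly because sorting outruns some of the cutting.

I'll therefore omit the drug, harvest at 48 hours and freeze directly after purification. Before filling any plates, I'll blot equal particle numbers for the 38 kDa band, beside one drug-treated reference. Loading won't prove delivery, so I'll pilot with chloroquine around 50 µM and watch viability. I'll also start cloning the DnaB mini-intein version with C1A and S155D. It carries more free Cre and, given chloroquine, is the only one of the two designs known to deliver it.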